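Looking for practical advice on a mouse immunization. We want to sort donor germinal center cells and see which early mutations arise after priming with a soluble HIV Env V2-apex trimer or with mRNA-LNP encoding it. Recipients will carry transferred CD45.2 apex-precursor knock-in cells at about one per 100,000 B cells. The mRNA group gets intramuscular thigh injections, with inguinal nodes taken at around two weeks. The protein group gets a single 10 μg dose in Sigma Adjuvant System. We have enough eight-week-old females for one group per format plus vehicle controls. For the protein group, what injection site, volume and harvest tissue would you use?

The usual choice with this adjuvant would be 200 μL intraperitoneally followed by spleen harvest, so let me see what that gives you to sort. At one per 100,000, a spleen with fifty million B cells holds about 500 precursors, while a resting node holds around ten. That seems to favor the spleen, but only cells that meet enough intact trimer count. Would the thigh deliver more of it, while also matching your mRNA group? That assumes the apex reaches the draining nodes in a form these cells can recognize, and counting precursors can't tell me whether it does.

Here I have to rely on what has been observed experimentally. With precursors this rare, apex trimer in Sigma adjuvant can give almost no donor germinal center cells after intramuscular injection, yet the same dose primes a lasting splenic response when given intraperitoneally. Specific serum IgG can be missing after the muscle injection too, so collecting extra nodes is unlikely to rescue it. Loss of trimer structure is a possible but untested cause. The evidence covers only one trimer with this adjuvant, so yours might differ, but with a single protein group I would not risk having nothing to sequence.

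Use the intraperitoneal route and harvest the spleen. For each mouse, mix 10 μg of trimer in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes, then inject the full 200 μL into the lower right abdomen. Treat its vehicle controls the same way. Sort antigen-binding CD45.2 germinal center cells on the day you take the mRNA group's nodes, and describe any mutation differences as differences between the two whole regimens.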